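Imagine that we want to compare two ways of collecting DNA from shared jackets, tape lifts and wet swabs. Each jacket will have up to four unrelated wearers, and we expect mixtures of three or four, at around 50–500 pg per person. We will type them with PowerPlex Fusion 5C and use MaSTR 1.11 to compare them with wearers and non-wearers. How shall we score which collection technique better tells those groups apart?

We score with the Overall likelihood ratio, the one labelled "sub-sub-source". Think about a swab that recovers three wearers when you have told the software four. On the Simple ratio, labelled "sub-source", people who left nothing will score from around ten thousand to tens of billions, and you would credit the swab with a wearer it missed. Overall holds each person to one contributor position across the profile, and those people stay at or below roughly 1.

So first take a mixture you prepared yourself, model it correctly and with one extra person, and confirm that only Simple lifts non-contributors. Simulate many of them too, expecting at most about one in a thousand to reach 1,000. Then analyse each ambiguous jacket sample at every reasonable count.

Is that certain to work? No. Overall avoids those strong false inclusions, but count one too few and it excludes most minor or equal donors. And we do not yet know how much trying several counts helps when the composition is unknown. We will therefore rank the techniques on Overall, and say openly if the ranking changes with the count.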